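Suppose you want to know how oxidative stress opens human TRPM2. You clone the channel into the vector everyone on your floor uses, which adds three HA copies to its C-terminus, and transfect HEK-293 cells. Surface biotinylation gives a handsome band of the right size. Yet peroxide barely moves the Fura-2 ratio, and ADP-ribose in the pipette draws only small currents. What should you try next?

Shorten the tag. A C-terminal triple HA nearly abolishes this channel's peroxide response and strongly reduces its ADP-ribose currents while still letting it reach the membrane, so your handsome band cannot vouch for gating. Put a stop codon directly after the first HA copy, and expect function to return in large part. We have too little evidence to call that version fully wild type, so repeat both assays beside untagged channel and mock-transfected cells. Remember, for human TRPM2, you want one copy and then a stop.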